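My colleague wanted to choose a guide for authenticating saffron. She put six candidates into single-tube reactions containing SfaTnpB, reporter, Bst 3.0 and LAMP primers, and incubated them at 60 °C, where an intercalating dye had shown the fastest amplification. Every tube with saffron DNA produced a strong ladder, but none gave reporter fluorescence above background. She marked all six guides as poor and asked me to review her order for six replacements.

Lower the reaction temperature before ordering anything. At 60 °C even an excellent guide is likely to look dead, so this run cannot rank the candidates. Dye curves and ladders track DNA synthesis and pull the choice towards heat. The reporter needs only a trace of amplicon, because one activated SfaTnpB cleaves many molecules.

She should take a guide that works on purified amplicon at 37 °C and run the full mixture from 42 to 54 °C at two-degree intervals. Each setting needs roughly 1,000 target copies and a template-free partner, and the fluorescence difference between them is the score.

Next she should see whether primers or polymerase dampen cleavage of a constant amount of heat-inactivated amplicon. If so, she can try a third of the primers and about 30% less polymerase and other LAMP reagents. A template titration at the cooler settings will identify the most sensitive one, probably 46–48 °C, though few primer sets support that figure. She can then compare all six guides there, checking real spice extracts and related crocuses against qPCR.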